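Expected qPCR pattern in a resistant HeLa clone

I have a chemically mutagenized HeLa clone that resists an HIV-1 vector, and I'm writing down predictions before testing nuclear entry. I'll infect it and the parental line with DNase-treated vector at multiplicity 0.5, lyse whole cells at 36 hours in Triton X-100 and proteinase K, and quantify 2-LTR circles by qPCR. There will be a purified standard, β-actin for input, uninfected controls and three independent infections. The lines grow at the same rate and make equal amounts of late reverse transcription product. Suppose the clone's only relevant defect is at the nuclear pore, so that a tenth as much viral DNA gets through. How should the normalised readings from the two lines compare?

Two-LTR circles form when nuclear non-homologous end joining ligates the ends of linear viral DNA. Only a small share of imported DNA takes this route, but if that share is constant, circle number tracks nuclear entry. Primers across the LTR–LTR junction distinguish circles from ordinary linear DNA, so whole-cell lysates work without fractionation. β-actin then corrects for the amount of cellular DNA loaded.

Because circle formation depends on host repair, a mutant deficient in Ku or ligase IV could give few circles despite normal import. That would require an end-joining defect, however, and your prediction assumes that the only relevant defect is at the pore. Both lines should therefore circularise the same fraction of whatever arrives. Equal late reverse transcription gives them the same starting supply, and equal growth means that these non-replicating circles are diluted similarly over 36 hours.

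**The clone should give about one tenth as many 2-LTR circles per β-actin copy as the parent.** With near-perfect amplification efficiency and equal input, its junction signal should cross threshold about 3.3 cycles later, while β-actin crosses at the same cycle in both lines. Uninfected controls should have no specific junction signal. Across the three infections, expect the normalised clone-to-parent ratio to scatter around 0.1.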